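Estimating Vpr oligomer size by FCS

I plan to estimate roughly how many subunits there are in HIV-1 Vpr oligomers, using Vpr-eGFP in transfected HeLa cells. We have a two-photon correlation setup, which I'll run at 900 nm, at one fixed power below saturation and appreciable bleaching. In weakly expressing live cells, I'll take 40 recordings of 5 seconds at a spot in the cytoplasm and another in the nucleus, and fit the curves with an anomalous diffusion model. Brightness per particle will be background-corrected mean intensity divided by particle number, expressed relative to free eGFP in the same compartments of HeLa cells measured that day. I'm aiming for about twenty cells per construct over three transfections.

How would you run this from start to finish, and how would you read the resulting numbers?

Your plan should give a rough subunit count, read as the brightness of Vpr-eGFP divided by that of free eGFP in the same compartment.

1. Align the instrument and calibrate the focal volume with a standard dye, then keep all settings fixed.
2. Measure background in untransfected cells, followed by both constructs at similarly low expression.
3. Collect your 40 traces per spot, away from the nuclear envelope. Reject traces with drift or isolated large bursts by a preset rule, and report how many.
4. Fit for particle number, diffusion time and anomalous exponent, correcting both particle number and intensity for background.
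5. Calculate one ratio per compartment per cell, and summarise by transfection.

A ratio near 1 indicates monomers, near 2 suggests dimers, and near 3 suggests trimers or an equivalent mixture. This works because joined fluorophores cross the focus together, giving fewer, brighter particles. Diffusion time is only supporting evidence, since it scales roughly with the cube root of mass and also responds to binding.

Some eGFP is nonfluorescent, which lowers the ratio modestly. If roughly 80% fluoresces, a dimer reads 1.8 and a tetramer 3.4, so a small oligomer remains distinguishable from both a monomer and a large assembly. Mixtures are weighted towards their brighter members, and immobile material is not sized. Report the result as the approximate average size of mobile Vpr oligomers in each compartment.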